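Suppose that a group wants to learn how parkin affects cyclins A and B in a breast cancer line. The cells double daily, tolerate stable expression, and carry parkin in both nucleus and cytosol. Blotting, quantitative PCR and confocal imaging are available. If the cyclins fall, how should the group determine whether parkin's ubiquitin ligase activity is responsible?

The task is to isolate one activity of a protein that has several. Because activities depend on shared machinery, a tool aimed at one can silence its neighbour and inflate the apparent role of its target. The S6K1 inhibitor PF-4708671 illustrates the difficulty: it stops catalysis, but may also deplete a dephosphorylated form of the kinase that supports tubulin acetylation without catalysis.

The tempting tool here is a catalytic-cysteine mutant, and the neighbouring activity is gene repression. Since C431S weakens repression of cyclin transcripts in glioblastoma, suspect that any substitution there could overstate degradation in breast cells.

Leave the active site alone and relocate the enzyme. Compare empty vector, wild type and parkin with an N-terminal nuclear export signal, at matched parkin levels. Image the redistribution, then measure both transcripts and both proteins. In glioblastoma, export relieves both transcripts, and only cyclin B protein stays low. In the new line, accept the separation only if mRNA repression disappears, and follow any persisting protein reduction with ubiquitination or half-life measurements.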